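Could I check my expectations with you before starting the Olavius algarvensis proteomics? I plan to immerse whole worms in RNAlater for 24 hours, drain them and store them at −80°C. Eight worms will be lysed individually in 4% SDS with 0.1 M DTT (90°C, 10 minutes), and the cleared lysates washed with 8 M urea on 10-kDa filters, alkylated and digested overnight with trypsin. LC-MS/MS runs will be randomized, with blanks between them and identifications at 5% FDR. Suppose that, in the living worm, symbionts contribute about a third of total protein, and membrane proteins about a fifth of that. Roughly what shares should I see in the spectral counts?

The first thing to consider is whether RNAlater changes the protein mixture, for example by leaching small soluble proteins or leaving membrane proteins insoluble. It is concentrated sulfate salt, which penetrates such a thin worm quickly and precipitates proteins in place without cross-linking them. The symbionts lie beneath the cuticle, so they stay with the worm when you drain it. Hot 4% SDS with DTT should redissolve the precipitate, and the urea washes remove residual salt along with the detergent. To move the symbiont share from a third to a quarter, you would have to lose a third of the symbiont protein while losing no host protein. Nothing here makes such a selective loss likely.

Spectral counting is also an imperfect measure of mass. Transmembrane stretches yield few detectable tryptic peptides, so integral membrane proteins tend to be undercounted however the worm is preserved. Porins and proteins with large soluble domains are much less affected. This could trim the membrane share noticeably, but should have little effect on the host and symbiont split, provided your database covers both well.

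I would therefore expect symbionts to account for roughly a third of assigned spectra and the host for two thirds, with some variation between worms. Symbiont membrane proteins should come out at or somewhat below a fifth of symbiont spectra. As a rough estimate, that means 15 to 20%, or 5 to 7% of all assigned spectra. Your protocol is suitable as it stands.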